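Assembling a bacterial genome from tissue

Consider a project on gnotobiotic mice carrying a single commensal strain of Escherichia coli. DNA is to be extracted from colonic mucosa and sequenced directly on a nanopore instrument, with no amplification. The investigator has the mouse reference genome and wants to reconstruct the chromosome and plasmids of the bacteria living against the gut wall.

Most people would remove the mouse-aligned reads and assemble the rest. Yet an unaligned read need not be bacterial. With Shigella flexneri sequenced natively in cultured human cells, that practice creates false plasmids from human repeats and snarls the chromosome with the largest plasmid.

The first thing to try is a further selection for 6-methyladenine made by Dam, which E. coli possesses and mammals lack. Basecall with a 6-methyladenine model matched to the flow cell and save the tags. Subtract the host, then assemble reads methylated at one or more of their own Dam recognition sites. No bacterial reference is required.

Is this sure to work? In the Shigella system it can be relied on to recover the genuine plasmids and the chromosome, though not always in one piece. For E. coli in mouse tissue, it is only worth a try. Assemble the selected reads and all non-host reads separately, with the same routine quality filter and parameters. Adopt selection if mouse-repeat contigs decline and the graph simplifies while no bacterial sequence disappears.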